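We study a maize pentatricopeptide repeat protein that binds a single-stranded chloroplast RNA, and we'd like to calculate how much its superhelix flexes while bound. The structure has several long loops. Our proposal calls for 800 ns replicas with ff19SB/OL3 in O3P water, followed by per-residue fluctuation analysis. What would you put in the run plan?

Swap O3P for fixed-charge water with matching ions. With your force fields, O3P makes some RNA-bound proteins come apart within hundreds of nanoseconds, initially at long loops and termini, and you could mistake that for well-sampled flexing.

OPC is reasonable for your simple RNA, but needs checking because it disrupts certain intricate RNA folds and at least one protein-RNA interface at microsecond lengths. Run ff14SB/OL3 in SPC/E alongside it, following native protein and interface contacts for all 800 ns. Inspect sustained losses that recur only in OPC as likely damage, then calculate fluctuations from the setups that stay intact.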